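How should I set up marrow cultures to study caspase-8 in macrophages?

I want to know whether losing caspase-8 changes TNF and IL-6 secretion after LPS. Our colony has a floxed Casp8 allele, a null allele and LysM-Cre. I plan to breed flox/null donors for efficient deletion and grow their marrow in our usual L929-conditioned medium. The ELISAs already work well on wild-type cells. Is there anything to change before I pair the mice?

Use Casp8 flox/flox LysM-Cre donors, and grow their marrow in 100 ng/mL recombinant M-CSF. Cre-negative flox/flox littermates are your controls.

Flox/null marrow in L929 medium can leave you without deleted macrophages. The suspected reason is that early progenitors need caspase-8. When one excision removes it, they die, and cells that escaped Cre fill the dish. Requiring two excisions may postpone the loss until it is tolerable.

Add the M-CSF to DMEM with 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate and antibiotics. Replate on day 6 at 1.75 million cells per well in six-well plates. On day 7, add 10 ng/mL LPS, then measure cytokines and LDH at 3, 6 and 12 hours. Avoid routine rescue with necrostatin-1 or Ripk3 deletion, since either suppresses much of the cytokine phenotype.

Results differ between labs, and neither the explanation nor the high dose has been tested directly. Pilot the whole combination, comparing yield and macrophage markers with controls and confirming deletion by PCR and immunoblot in the differentiated cells.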